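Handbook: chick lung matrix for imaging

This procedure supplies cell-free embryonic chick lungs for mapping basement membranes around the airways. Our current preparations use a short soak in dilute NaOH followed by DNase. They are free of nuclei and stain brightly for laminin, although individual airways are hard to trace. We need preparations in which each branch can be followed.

Such images can arise when immature matrix loses its supporting cells and collapses, even under mild extraction.

1. First agitate intact lungs in fresh 5 mM EDC in 0.1 M MES, pH 4.7, for 5 minutes at room temperature. This crosslinks the matrix while cells still hold its shape.
2. Rinse, then decellularize. Cells should remain removable because EDC is thought to stay outside them.
3. Check airway shape and cell removal against native lungs and uncrosslinked scaffolds, because the method rests on qualitative imaging of mouse pancreas.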